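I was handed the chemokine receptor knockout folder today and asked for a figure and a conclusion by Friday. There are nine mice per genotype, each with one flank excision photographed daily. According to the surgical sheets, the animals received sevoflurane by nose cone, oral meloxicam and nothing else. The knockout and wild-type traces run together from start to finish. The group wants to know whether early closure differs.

Before trusting the overlap, I want to know what went into the skin. Bupivacaine at the site can slow healing for days and flatten a true genotype difference, even with everyone dosed and the finishing day unchanged. The evidence is slim and labs differ, so had it been used, I would check by repeating alongside saline.

These sheets show only sevoflurane and meloxicam. There was no local anaesthetic, so that worry does not apply and I can analyse what I have.

I'll divide each area by its day 0 value to get f(t), then total [f(t) + f(t+1)]/2 over the daily intervals from day 0 to day 5. That gives me nine values per genotype. I'll estimate knockout minus wild type with a confidence interval and plot the full curves beside it.

If the interval sits tightly around zero, I'll report no appreciable early effect in this strain. I'll confirm that the receptor is expressed here and list the meloxicam, since systemic analgesics can influence repair. Friday looks manageable.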